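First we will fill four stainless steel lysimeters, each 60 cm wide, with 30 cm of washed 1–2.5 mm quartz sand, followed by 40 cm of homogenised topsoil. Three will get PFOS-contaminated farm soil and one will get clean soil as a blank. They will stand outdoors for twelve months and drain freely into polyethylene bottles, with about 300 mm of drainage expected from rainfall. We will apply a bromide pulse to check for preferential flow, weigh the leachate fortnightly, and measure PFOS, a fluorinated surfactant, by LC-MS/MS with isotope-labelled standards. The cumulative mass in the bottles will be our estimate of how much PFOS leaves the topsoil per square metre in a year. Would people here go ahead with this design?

The bottles record PFOS leaving the sand, whereas we want PFOS leaving the topsoil. Those amounts match only if the sand stores little over the year. Analytical losses should be corrected by the labelled standards, and steel and polyethylene are suitable materials, with little surface relative to the roughly 85 litres draining from each lysimeter.

Washed quartz also sorbs PFOS weakly. Assuming a partition coefficient of 0.05 litres per kilogram, about 480 kilograms of sand per square metre would delay it by only 24 mm of drainage, against 300 mm expected. That alone would be tolerable.

However, sand this coarse will drain to thin films and small pockets of water, and PFOS, being a surfactant, collects where water meets air. Grains around 1.7 mm across offer roughly 20 square centimetres of surface per cubic centimetre of bed, which we can use as an approximate film area. Taking an interfacial partition coefficient of 0.02 to 0.05 cm for dilute PFOS, those films would hold as much as 0.4 to 1 bed volume of water would. Over a 300 mm layer, that adds 120 to 300 mm of drainage before breakthrough. The inputs are rough, but the delay is comparable to the whole experiment, so much of the PFOS leaving the soil might never reach a bottle.

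Would bromide warn us? It ignores these interfaces, and at perhaps five percent water content it would cross the sand in about 15 mm of drainage. Its recovery could look excellent while PFOS was still being held back. The clean blank would not reveal the loss either.

We should not go ahead with the bottles as the sole measure, because a substantial underestimate seems more likely than not, although its size is uncertain. We can keep the lysimeters, but at twelve months we should sample and extract the full depth of sand, excluding the soil boundary, and add its blank-corrected PFOS inventory to the leachate total before dividing by area.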